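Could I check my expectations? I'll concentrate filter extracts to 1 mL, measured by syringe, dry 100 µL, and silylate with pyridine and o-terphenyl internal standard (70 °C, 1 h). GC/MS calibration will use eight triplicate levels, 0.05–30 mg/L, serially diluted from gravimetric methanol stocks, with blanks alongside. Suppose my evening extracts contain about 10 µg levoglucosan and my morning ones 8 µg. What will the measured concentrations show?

Let's see, 10 µg in 1 mL is 10 mg/L, and 8 µg is 8 mg/L. Each 100 µL aliquot then carries 1.0 or 0.8 µg into the derivatisation. Provided the standards are dried, silylated and brought to the same final volume as the samples, the curve will read back directly in extract concentration. Both values sit comfortably inside your 0.05–30 mg/L range.

The step I'd pause over is the extract volume. Your o-terphenyl goes in after you take the aliquot, so it corrects for injection and final volume differences, but it can't correct an error in the 1 mL or the 100 µL. Could that hide the gap? The morning value is 20% below the evening one, so erasing the difference would take something like an evening extract that was really 1.25 mL. A syringe should be good to roughly 1–2%, and there's no reason for its error to favour one time of day. That is far too small to matter.

Allowing for derivatisation and injection as well, I'd expect scatter of roughly 5%, or about 0.4–0.5 mg/L per measurement. A 2 mg/L difference should show through that.

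So you should measure about 10 mg/L in the evening extracts and 8 mg/L in the morning ones, corresponding to 10 and 8 µg per extract, with the evening about 25% higher.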